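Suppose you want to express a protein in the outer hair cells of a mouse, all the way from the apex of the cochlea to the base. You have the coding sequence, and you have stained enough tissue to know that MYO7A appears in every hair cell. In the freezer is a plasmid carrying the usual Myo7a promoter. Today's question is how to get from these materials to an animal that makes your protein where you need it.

Replace that promoter before you clone anything. It comes from around the first exon and reproduces the pattern of just one isoform, the canonical one. You would get strong expression in inner hair cells, weak expression in apical outer hair cells, and next to nothing in basal ones.

Why did your staining suggest otherwise? The antibody sees several isoforms at once. Basal outer hair cells seem to make their MYO7A from a second start site farther downstream, although that is an inference and gives us no validated promoter. The gradient belongs to the native canonical isoform too, and it persists as the ear matures, so insulators, extra founders and patience are unlikely to help.

One reasonable design is CAG, then a loxP-flanked stop cassette, your coding sequence and a polyA signal. Cross that mouse to Atoh1-Cre or Gfi1-Cre. Then test it at the age you will study, counting positive inner and outer hair cells separately in each turn under identical imaging settings. A glowing inner row cannot vouch for the three outer rows.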